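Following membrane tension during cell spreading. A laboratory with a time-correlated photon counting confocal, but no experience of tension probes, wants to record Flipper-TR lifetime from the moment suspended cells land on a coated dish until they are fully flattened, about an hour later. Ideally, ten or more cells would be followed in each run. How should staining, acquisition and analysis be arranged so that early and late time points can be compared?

Stain the cells in suspension, keep the probe present throughout, and measure the same membrane region with fixed settings. The main risk is mistaking changes in labelling or geometry for changes in tension.

1. Detach cells gently and let them recover for 30 minutes in serum-free imaging medium, adding 1 µM Flipper-TR for the last 15. Serum reduces labelling. Seed sparsely into a coated glass dish containing the same probe concentration.
2. Equilibrate the dish and objective at 37 °C beforehand, since lifetime depends on temperature. Set the focus lock before adding cells.
3. Excite at about 485 nm and 20 MHz, collecting 575 to 625 nm. Set the power on bright, rounded cells, keeping peak counts below about 1 MHz with conventional electronics, because pile-up shortens lifetimes.
4. Visit four or five fields with two or three cells each every three minutes. Start with 10 to 15 seconds per plane, taking one at the glass and one 2 to 3 µm higher. Use fewer fields if the first minutes matter most.
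5. Mask the basal membrane and the upper outline separately, excluding vesicles. Pool at least 10,000 photons per region and fit two components with the instrument response. Report the intensity-weighted mean throughout, and check that the commonly reported long component follows the same trend.
6. Align each cell to its own landing time, and plot lifetime against both time and contact area. Repeat on at least three days.

Leave the outer 2 to 3 µm out of the basal mask. On glass, the rim reads high even without protrusion, probably because it includes unadhered membrane with a longer lifetime. Its share of the footprint shrinks during spreading, which can mimic falling tension. Check that trimming another micron barely changes the trend, and use only the upper outline until the contact is large enough to trim.

Before the main runs, image already spread cells for an hour on the same staining schedule to reveal drift from internalisation or illumination. Check also that your imaged cells spread as fast as unstained ones, and reduce the light or probe if they lag. Finishing with 200 to 300 mM sucrose should give a clear lifetime drop.

Flipper also senses lipid composition, which can change during spreading, so confirm the main result with early and late tether forces if possible.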